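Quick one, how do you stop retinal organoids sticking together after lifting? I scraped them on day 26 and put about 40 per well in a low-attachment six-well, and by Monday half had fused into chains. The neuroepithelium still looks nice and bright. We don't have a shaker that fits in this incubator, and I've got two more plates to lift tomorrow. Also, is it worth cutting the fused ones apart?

Lower the density and keep them apart for the first few days, when the freshly scraped edges are stickiest. You can manage without a shaker. For tomorrow's plates, I'd do this:

1. Aim for 10 to 15 per well in 3 to 4 mL, or 40 in a 10 cm low-attachment dish with 12 to 15 mL.
2. Before plating, let the pieces settle in a tube for a few minutes and replace the supernatant, then repeat. Loose cells and DNA from dead ones act as glue.
3. Once the plate is on the shelf, slide it back and forth and side to side. Swirling collects everything in the middle.
4. Separate them daily for the first three or four days by pipetting gently with a wide-bore tip. Prewet it with medium so they don't stick inside. If that spans a weekend, one visit is worth it.
5. Remove flat sheets and obviously non-retinal clumps at each feed.

If they still fuse, or nobody can come in, put the best ones individually into an ultra-low-attachment U-bottom 96-well plate with 150 to 200 µL each, and change half the medium every two to three days. Feeding takes longer, but fusion is impossible.

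And yes, cut the chains apart, since bright neuroepithelium suggests they're still healthy. Do it soon, before the junctions broaden. Try gentle pipetting first, then cut at the narrow necks under a dissecting scope, using two sterile tungsten or 27 to 30 gauge needles and avoiding the bright rim. They usually round up within a couple of days, but keep them separate while they heal or they'll stick again. Where they've merged completely, just cut off the good retinal domains and discard the rest. Keep track of the rescued ones if you'll be measuring size or shape later.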